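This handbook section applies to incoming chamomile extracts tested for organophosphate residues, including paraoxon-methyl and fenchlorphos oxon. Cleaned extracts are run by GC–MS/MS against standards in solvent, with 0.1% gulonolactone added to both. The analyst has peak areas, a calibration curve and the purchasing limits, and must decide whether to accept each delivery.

These two oxons can read about half their true level in herbal extracts. Gulonolactone combined with matrix may suppress them while helping other analytes.

1. Compare spiked, cleaned extract (B, blank-subtracted) with equivalent solvent standard (A), with and without protectant, because evidence comes from one matrix. Negative B/A − 1 indicates suppression.
2. If they are suppressed, omit protectant for them or use matrix-matched standards, since equal protectant cannot guarantee equal response.
3. Verify 70–120% recovery of an independent pre-extraction spike at the limit, since remedies can fail.
4. Meanwhile, hold deliveries reading above half the limit, because they may exceed it.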